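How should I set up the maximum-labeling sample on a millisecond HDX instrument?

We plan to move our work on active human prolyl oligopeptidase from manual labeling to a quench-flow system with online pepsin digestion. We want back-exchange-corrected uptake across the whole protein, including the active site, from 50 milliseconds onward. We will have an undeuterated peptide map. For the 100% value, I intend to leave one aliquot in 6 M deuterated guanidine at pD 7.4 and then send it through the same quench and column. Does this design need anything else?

The detail that stands out is that your aliquot is an active protease sitting in near-neutral guanidine. However fast the instrument labels, that tube still waits on the bench. Under those conditions, human prolyl oligopeptidase loses particular peptides containing proline and alanine, so a single control would leave them without a 100% value.

The loss has only been mentioned briefly, and its size is unknown. The enzyme cuts after those residues, which makes self-cleavage plausible, but aggregation or a change in pepsin digestion could also be responsible.

I would do it this way.

1. Prepare two aliquots. Give one an active-site inhibitor, for which the reversible covalent compound KYP-2047 is workable, and give the other the same amount of solvent. Start by trying the inhibitor ahead of the guanidine. Neither the dose needed in denaturant nor the extent of rescue is established, so let peptide recovery guide you.
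2. Hold both for 3 hours at 25 °C in 6 M deuterated guanidine, pD 7.4, with reductant. Match the deuterium fraction that your samples reach after mixing.
3. Quench and analyze both as you do the time points, for example at pD 2.5 with final concentrations of 2 M guanidine and 20 mM DTT.
4. Check each against the undeuterated map, noting whether absent peptides contain proline or alanine.

Keep the solvent tube even if instrument time is short. When this enzyme is labeled with a covalent inhibitor bound, its catalytic serine peptide goes undetected, and that may happen in the control too.

If the solvent tube has everything, use it throughout. Otherwise, take restored peptides from the inhibitor tube and the catalytic peptide from the solvent tube, provided it survives there. For anything absent from both, review the inhibition and sample preparation, and report uncorrected uptake, which you can still compare between states.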